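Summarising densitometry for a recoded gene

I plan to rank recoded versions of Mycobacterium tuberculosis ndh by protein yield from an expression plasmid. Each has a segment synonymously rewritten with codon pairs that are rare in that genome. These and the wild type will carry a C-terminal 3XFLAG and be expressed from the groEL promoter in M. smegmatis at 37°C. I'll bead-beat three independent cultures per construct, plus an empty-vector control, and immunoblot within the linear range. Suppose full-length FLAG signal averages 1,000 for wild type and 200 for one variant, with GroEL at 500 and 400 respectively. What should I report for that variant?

First correct each FLAG signal for loading by dividing it by the GroEL signal. Wild type gives 1,000/500 = 2.0, and the variant gives 200/400 = 0.5. The variant's relative yield is therefore 0.5/2.0 = 0.25. The raw FLAG values would suggest 20%, but GroEL indicates that the variant lanes received only 80% as much material.

The codon pairs were chosen for their rarity in M. tuberculosis, so it is natural to ask whether M. smegmatis might read the gene differently and make other products. Both are GC-rich mycobacteria with similar codon preferences and closely conserved expression machinery, which makes a large difference unlikely. You are also measuring only the full-length band and ranking plasmid yields with the same host, promoter and tag throughout. Naming the host is enough, and the comparison stands.

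For the final figure, calculate FLAG/GroEL separately for each culture, divide each ratio by the mean wild-type ratio, and show the three values with their mean and standard deviation. That mean may differ slightly from the one obtained from the averages here. Use the empty-vector lane to confirm that there is no background band at the Ndh position, and rank the other variants on the same scale.

Report that this variant yields **about 25% of the wild-type level of full-length Ndh-3XFLAG, a fourfold reduction**, normalised to GroEL in M. smegmatis (three independent cultures).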